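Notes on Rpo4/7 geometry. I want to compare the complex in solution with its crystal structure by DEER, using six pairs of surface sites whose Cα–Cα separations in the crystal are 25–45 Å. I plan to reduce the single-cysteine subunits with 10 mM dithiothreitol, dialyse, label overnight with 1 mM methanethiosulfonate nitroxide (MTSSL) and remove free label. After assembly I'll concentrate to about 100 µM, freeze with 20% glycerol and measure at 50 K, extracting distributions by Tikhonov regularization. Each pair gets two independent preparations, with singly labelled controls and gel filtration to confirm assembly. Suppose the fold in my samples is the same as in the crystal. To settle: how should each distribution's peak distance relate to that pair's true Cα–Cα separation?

DEER measures the separation of two unpaired electrons, and MTSSL holds each roughly 7–8 Å from its Cα. Two labels pointing directly apart can therefore add about 15 Å, parallel labels add little, and labels leaning together shorten the distance. Surface sites on a convex protein tend to point apart, so lengthening is favoured. Against separations of 25–45 Å, a typical shift of 5–10 Å far exceeds the roughly 1–2 Å precision of a good peak position. Freezing traps a spread of rotamers without cancelling this offset, and both preparations will reproduce it.

Residual dithiothreitol could consume the label or cleave it from the protein. However, one equilibrated hundredfold dialysis leaves about 0.1 mM against 1 mM MTSSL, and a second leaves about 1 µM. With ordinary buffer changes this is negligible, and incomplete labelling would mainly reduce modulation depth without moving the peak.

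The recording window matters more for the longest pairs. The dipolar period is about 1.8 µs at 45 Å but 4.2 µs at 60 Å, whereas protonated samples at 50 K usually allow roughly 3–4 µs. A 45 Å pair with outward-pointing labels may thus give less than one oscillation, leaving its peak sensitive to background correction. Deuterated water and glycerol would extend the window.

Even with an identical fold, the peaks should not be expected to equal the Cα–Cα separations. Most should be longer, often by roughly 3–10 Å and occasionally by about 15 Å, while some may match or be slightly shorter. No single correction applies to all six. The appropriate comparison is with spin–spin distributions predicted by modelling MTSSL rotamers onto the crystal structure, using MMM or MtsslWizard, for example. Agreement within about 3–4 Å supports the same fold, and only larger discrepancies from those predictions would suggest a structural change.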